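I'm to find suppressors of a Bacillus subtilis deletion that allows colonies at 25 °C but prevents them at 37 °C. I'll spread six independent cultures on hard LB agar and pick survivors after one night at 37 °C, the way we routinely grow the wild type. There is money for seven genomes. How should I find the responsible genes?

I'd like to rank genes by recurrence, but that shows only that they were selected. It misleads when an assay also rewards improvements in normal cells, as days at an expanding soft-agar edge probably do. A gene hit in every escaper may then be a general adaptation, and identically selected wild type is needed to expose it.

That requires appreciable selection on cells without the defect. Here they would just form ordinary overnight colonies, with no race to an edge. What gets a mutant picked is overcoming its defect.

I'll sequence the parent and one purified survivor per culture, subtract parental variants, and take recurrently hit genes and pathways as my candidates.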